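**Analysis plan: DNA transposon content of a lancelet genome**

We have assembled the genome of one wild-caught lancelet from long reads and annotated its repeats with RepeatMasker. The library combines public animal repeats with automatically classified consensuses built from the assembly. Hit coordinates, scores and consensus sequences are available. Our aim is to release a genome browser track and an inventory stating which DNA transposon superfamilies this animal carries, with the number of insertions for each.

Counting will begin only after each family's superfamily has been checked at the protein level. The annotation repeats whatever the library asserts, so a single misclassified consensus could add a nonexistent superfamily to the inventory. Higher score cutoffs would leave that error intact. Mutator has priority because its reports in lancelets and vertebrates have lacked transposase support.

1. We will extract the consensus of every family contributing hits. Families with already verified transposases will proceed directly to counting.
2. Six-frame translations will be compared with trusted transposases spanning Mutator-like element (MULE) clades and other superfamilies, especially hAT and P. Entries under test will be excluded from the references.
3. Candidates will be added to a curated DDE catalytic domain alignment using MUSCLE profile alignment. This is the principal criterion: the three catalytic residues and their neighbouring conserved blocks must line up.
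4. Ambiguous candidates that align will be placed in a maximum-likelihood tree. Those that cannot be aligned will be omitted from it.
5. Structure will serve only as corroboration. MULEs usually make target site duplications of 8–11 bp, but their terminal inverted repeats vary from absent to very long, and a zinc finger is insufficient.
6. Families lacking a recognisable transposase will remain unconfirmed unless shared termini and target site duplications connect them to an accepted family.
7. We will search the assembly by tBLASTn with one transposase per known clade and apply the same criteria to new finds.
8. Known divergent MULEs, withheld from the references, must pass as a test of sensitivity. Any superfamily missing from related species will be re-examined, allowing for horizontal transfer.

The inventory will count insertions from accepted families and list other hits separately. A superfamily with no accepted family will read "none confirmed", with its raw count footnoted. We will not claim absence, since old or nonautonomous elements can lose the domain.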